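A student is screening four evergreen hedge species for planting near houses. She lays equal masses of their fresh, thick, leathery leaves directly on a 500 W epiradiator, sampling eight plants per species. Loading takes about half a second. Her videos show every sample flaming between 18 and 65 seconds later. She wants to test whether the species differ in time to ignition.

**1. When does contact with the disc spoil such a comparison?**
It does so when fine fuels, such as grass blades, ignite instantly and leave no delay to compare. They need gentler heating on a raised mesh.

**2. Has that happened here?**
No. Her quickest sample took 18 seconds, far longer than loading, so these thick leaves give measurable delays on the disc.

**3. What should she do next?**
She should keep her measurements and compare species by one-way analysis of variance, using plants as replicates and checking the residuals as usual.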